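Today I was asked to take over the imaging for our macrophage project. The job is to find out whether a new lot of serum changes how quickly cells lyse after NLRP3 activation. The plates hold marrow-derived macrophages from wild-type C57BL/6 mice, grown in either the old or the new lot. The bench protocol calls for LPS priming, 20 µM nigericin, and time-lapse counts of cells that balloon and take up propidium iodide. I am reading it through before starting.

Is there any reason to distrust ballooning here? There would be if the cells lacked functional gasdermin D. Nigericin can swell those cells, probably osmotically, while apoptotic caspases are at work. In that case I would image with 5 mM ATP and time a caspase-3/7 reporter against dye entry, since pyroptotic cells also become reporter-positive. Labs disagree about that effect, so I would check it in a pilot before relying on it.

These macrophages are all wild-type, however. Their gasdermin D is intact, and swelling with dye uptake is the pyroptosis that nigericin is supposed to induce. The protocol can stand.

I will prime for three hours with 100 ng/mL LPS, include 0.1 µg/mL propidium iodide, take a baseline, and add the nigericin. Frames every few minutes should resolve the rise. For each serum lot, I will divide positive counts by those in a matching detergent-permeabilized well, then compare times to half-maximal lysis across replicate cultures. Wells given LPS alone will show me the background death.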